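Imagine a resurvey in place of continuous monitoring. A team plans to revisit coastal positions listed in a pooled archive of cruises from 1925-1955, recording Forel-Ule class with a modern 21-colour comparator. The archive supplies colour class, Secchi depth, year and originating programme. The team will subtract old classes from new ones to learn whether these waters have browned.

Count how often turbid archive samples reach class 12 before subtracting anything. The reason follows from how a reading is made.

An observer picks the closest available colour. A value of 12-21 therefore requires both yellowish-to-brown water and use of the Ule set. The Forel set alone yields only 1-11, all legal values, so subtraction could turn an equipment difference into apparent browning.

Clear seawater should score low anyway, which makes turbid samples the informative ones. After removing off-scale values, let N be the number with Secchi depth of 2 m or less, per programme and year, and H the number of those reaching 12. A small N says little. A large N with H near zero for years means that either requirement might have failed: the set was seldom used, or the water was greener. Counts cannot separate these, so seek equipment records.

Such gaps are known from thin evidence in coastal monitoring and aren't established for pooled archives, so check each programme. Where one remains unexplained, declare the colour difference unresolved and compare Secchi depths, reporting only change in clarity.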